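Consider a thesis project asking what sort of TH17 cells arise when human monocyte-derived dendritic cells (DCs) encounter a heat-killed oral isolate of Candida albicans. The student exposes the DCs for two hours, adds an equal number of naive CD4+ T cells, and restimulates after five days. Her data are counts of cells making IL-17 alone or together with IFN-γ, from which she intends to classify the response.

Let D count double producers and S count cells making IL-17 alone. The phenotype is read from F = D/(D + S), which can change while D + S stays constant.

Active TGF-β lowers F if present as T cells begin responding. To supply it, dectin-1 first induces IFN-β, which induces integrin β8. That protein appears at roughly 8 h and peaks near 16 h, and αvβ8 works with MMP14 to release active TGF-β. Later exposure does not undo an early start without it.

It follows that F depends on the priming interval as well as the fungus. Expect co-producers to be a clear majority after brief priming and only around a fifth after two days.

This gives two tests. First, prime the same donors' DCs for 2 h and 48 h, keeping unstimulated controls. Second, give some 2 h co-cultures active TGF-β1 at 20 ng/ml. If both changes bring F down, the high value reflects T cells arriving ahead of TGF-β activation. Always quote F with its interval and total IL-17+ frequency.

These timings rest on limited evidence, so verify them with TGF-β reporter cells. An ELISA on acid-treated supernatant measures total TGF-β and would miss the change.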